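One band, one plasmid: that is what a microbiologist would ordinarily suppose. But a large DNA circle, opened with a nuclease so that it enters a pulsed-field gel, can stop just where a linear plasmid does. Specific probes reveal both. Whenever different objects can reach one position, the familiar object tends to be the only one reported.

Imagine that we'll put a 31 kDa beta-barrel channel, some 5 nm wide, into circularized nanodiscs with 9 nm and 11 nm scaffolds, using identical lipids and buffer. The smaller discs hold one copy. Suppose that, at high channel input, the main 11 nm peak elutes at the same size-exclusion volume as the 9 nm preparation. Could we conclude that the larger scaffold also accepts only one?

That argument has nothing behind it but a coincidence of position. The small disc is our familiar linear plasmid, and something quite different may have landed on it. We would undercount, and perhaps abandon a preparation that had made pairs perfectly well.

The plasmids only tell us to check. What is known about this channel is that two-copy 11 nm discs elute after one-copy ones, and roughly with one-copy 9 nm discs. The second barrel probably substitutes for lipid inside a belt that cannot grow. So don't carry copy numbers between scaffolds. Collect every peak separately, count barrels in cryo-EM class averages, and compare that count with twice the channel-to-scaffold molar ratio from a calibrated gel.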